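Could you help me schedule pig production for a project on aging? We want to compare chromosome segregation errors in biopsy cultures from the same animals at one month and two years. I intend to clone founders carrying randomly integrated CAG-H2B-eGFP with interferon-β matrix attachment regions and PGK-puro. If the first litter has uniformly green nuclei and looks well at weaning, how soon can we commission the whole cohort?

The usual approach is to scale up once piglets pass their expression checks, but that commits you before trouble would show. With this construct, pigs can develop hind limb lameness, tremor and ataxia at three to five months and need euthanasia. You could lose your entire two-year time point. Overproduction of the fusion protein is suspected, though the other vector elements could be to blame.

Start the schedule with a rebuild. Use Cas9 and 1 kb homology arms to place IRES-H2B-eGFP in the 3′ untranslated region of one ACTB allele, retaining the stop codon and native polyadenylation signal. Drop CAG, the attachment regions and PGK-puro. Verify both junctions and the wild-type allele by PCR before cloning.

Such pigs are fertile and remain free of this disease through at least two years, which covers your window. Their cultured cells have roughly half the fluorescence, enough to follow chromosomes live.

Raise a few founders to adulthood while watching their gait. Once they prove healthy, produce the cohort by mating them to wild-type pigs, since homozygote safety is unknown.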